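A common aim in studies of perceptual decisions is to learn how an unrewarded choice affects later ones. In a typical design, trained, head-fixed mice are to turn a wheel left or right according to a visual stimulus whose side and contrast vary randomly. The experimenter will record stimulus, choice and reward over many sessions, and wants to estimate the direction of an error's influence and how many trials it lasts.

For each animal, fit

logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k), for k = 1 to 7.

Here win_k is the choice k trials back within the session (right +1, left −1) if rewarded, and zero otherwise. Errors are coded likewise in err_k, so negative b_k means switching.

Pooled over all trials, error weights come out positive and nearly flat across lags. This probably reflects disengaged episodes spent choosing one side. Trials classed as engaged tend toward switching, a reversal known in male C57BL/6J mice fitted without session intercepts.

One workable way to separate trials is a GLM-HMM, a hidden Markov model with a logistic choice rule per state. Give it stimulus and bias inputs, use several initialisations, and compare one to four states on held-out sessions. Identify engagement by steep psychometric curves, never by error weights. Assign trials at posterior probability 0.8, checking nearby thresholds. Refit within states, sorting current and past trials by state while preserving the original lags.

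Because splitting could manufacture switching, run everything on simulated state-switching animals without history effects. Report pooled and state-specific weights together, and accept only switching that exceeds the simulations.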